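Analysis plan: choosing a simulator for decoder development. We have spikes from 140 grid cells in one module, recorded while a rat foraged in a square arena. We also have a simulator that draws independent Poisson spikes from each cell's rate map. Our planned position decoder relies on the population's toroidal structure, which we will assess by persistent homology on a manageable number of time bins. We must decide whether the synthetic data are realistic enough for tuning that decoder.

The primary analysis will cross each dataset with two selection rules. Random bins alone could misdirect our choice, because they largely hide the recorded torus while favoring the Poisson one. The most active bins do the opposite.

From movement periods, we will take the 15,000 population vectors with the highest mean activity and, separately, 15,000 at random. Both rules will also be applied to a control simulation whose rates are all multiplied by one rectified sum of cosines, scaled to average one, at the recorded spike spectrum's peak frequencies.

Every subset will undergo reduction to six principal components, density-based thinning to 1,200 points, and persistent homology through H2. A torus requires two dominant H1 bars coexisting with one dominant H2 bar, judged against shuffles. We will repeat simulations and draws 20 times and report all six combinations, including any reversed ranking.

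A simulator will qualify only if it follows the recording under both rules, as we expect the oscillating version to do. Since evidence on the reversal's size is thin, we will measure it here.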